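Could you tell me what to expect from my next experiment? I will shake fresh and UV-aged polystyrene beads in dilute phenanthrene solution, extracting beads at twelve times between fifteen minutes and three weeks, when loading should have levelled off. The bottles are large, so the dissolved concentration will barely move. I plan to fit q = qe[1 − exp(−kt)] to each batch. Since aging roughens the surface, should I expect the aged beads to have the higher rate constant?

Expect a quick rise followed by slower uptake, which is common for organics entering polystyrene. Your equation must cover both with one constant, so it then gives a higher k than a model that separates them, often about twofold and sometimes tenfold. The gap need not be equal in your two batches. The aged beads could appear faster even if their slow phase is slower, so plan the analysis as follows.

1. Confirm that both curves approach a plateau, and keep sampling if they do not. Otherwise k and the equilibrium uptake qe can differ between models by orders of magnitude. Check also that sorption is linear and that the beads remove no more than 10% of the phenanthrene.

2. Run your planned fit as a baseline.

3. Refit with q = qe − (qe − q0)exp(−kt), leaving q0 free and deleting the (0,0) point. Make both changes, because keeping the origin leaves most of a large gap. A sizeable q0 with a lower k signals blended phases. This is a partial cure, usually coming within about twofold of the next fit.

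4. However small q0 is, also fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], integrating numerically from q(0) = 0. Here r0 is the initial uptake rate and τ is the relaxation time of the early transient. Expect a closer fit, though with two extra parameters that alone proves neither a mechanism nor the true k.

5. Compare early and late residuals, and restart each fit from several starting values. Where the data cannot distinguish the models, give the range of k.

If both refits leave k little changed and neither fits clearly better, keep your original fit. Otherwise report r0 and τ for the fast phase and k for the slow one. Even a threefold difference in the baseline can reverse, so say that aging speeds uptake only if both refits agree.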